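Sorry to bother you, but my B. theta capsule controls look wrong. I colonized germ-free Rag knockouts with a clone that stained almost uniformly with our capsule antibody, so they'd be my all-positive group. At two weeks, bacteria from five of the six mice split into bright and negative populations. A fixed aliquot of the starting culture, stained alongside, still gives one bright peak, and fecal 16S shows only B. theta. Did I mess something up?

Probably not. This looks like capsule phase variation. The B. theta type strain has eight capsule loci, several with invertible promoters, so a clone can become a mixture in the gut. Rag knockouts lack antibodies, but switching happens anyway, and diet and innate immunity still favor particular capsules. Your bright aliquot and 16S results argue against failed antibody or contamination.

I'd consider these causes, in order:

1. The negative cells have switched capsules. If so, the mice are giving you a real result, and you need a different all-positive control.
2. The negative events are debris or poorly stained cells, which your culture aliquot doesn't control for. Filter and wash the samples, gate with a DNA dye, and titrate the antibody in fecal material.
3. Mutants that cannot make this capsule have expanded. That is less likely in five mice, but would give stably negative isolates worth sequencing.

The quickest check is to spike your fixed culture into germ-free feces and stain it alongside the samples with a DNA dye. If the spiked bacteria stay bright and the mouse samples still split, the difference is probably biological. Include unspiked feces to show the background.

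Then compare feces and inoculum by RT-qPCR for one specific gene per capsule locus. Switching should lower your locus and raise others. You can also plate feces, passage several negative colonies, and restain, since returning bright cells indicate reversibility.

For the next experiment, use the fixed culture as your staining control. If you need an all-positive group in vivo, request a strain engineered to express only your capsule, bearing in mind that its fitness may differ. Otherwise, keep the Rag group as your baseline for switching without adaptive immunity, and sample at days 1, 3, 7 and 14.

Freeze pellets from all six mice now, both in glycerol and for RNA. The sixth may simply be shifting more slowly.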